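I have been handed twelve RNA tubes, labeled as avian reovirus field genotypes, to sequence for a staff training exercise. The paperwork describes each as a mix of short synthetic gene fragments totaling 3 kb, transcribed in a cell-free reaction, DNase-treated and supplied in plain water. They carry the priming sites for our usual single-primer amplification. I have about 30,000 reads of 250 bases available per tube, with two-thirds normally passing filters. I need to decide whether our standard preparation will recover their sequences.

My first thought is host background. When reovirus field isolates come from chicken cells, rRNA survives resin cleanup and amplification, leaving only a few percent viral reads unless it is depleted before reverse transcription. These RNAs were made without cells and sit in water, though, so there is no chicken rRNA for probes to remove. I will make cDNA, amplify and prepare libraries as usual. Each tube should provide five million usable bases, or over 1,500× across 3 kb, which is ample. I will pool evenly and check each fragment's coverage.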